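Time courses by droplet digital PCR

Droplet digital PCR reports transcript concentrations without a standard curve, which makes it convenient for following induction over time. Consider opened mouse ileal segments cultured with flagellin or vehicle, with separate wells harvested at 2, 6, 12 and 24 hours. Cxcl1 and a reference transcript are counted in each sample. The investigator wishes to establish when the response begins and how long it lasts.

The late samples spend long enough in culture to lose villi into the medium. A segment lifted out at two hours still carries most of its villi, whereas one lifted out the next day may be largely wall. Because detached villi can contain all the detectable induction, a tissue-only series may suggest an early peak even when the response continues. Precise counting does not correct this, and the wall provides enough reference transcript to conceal the loss.

The remedy is to assay the shed material alongside the tissue.

1. Cut 1-cm segments and record whether each bears a Peyer's patch. Match this across treatments and times within each mouse, since villi from patch-bearing segments can give larger responses.
2. At each harvest, place the plate on ice. Remove the segment and rinse it gently in cold PBS, retaining the liquid.
3. Transfer all the medium with a wide-bore tip. Rinse the well and add both rinses to the medium.
4. Centrifuge at about 500 × g for five minutes at 4 °C. The supernatant may be saved for protein assays.
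5. Lyse the pellet without delay, and homogenize the segment in another tube. Combining them would dilute a response confined to villi.
6. Divide target copies by reference copies in each sample. Divide the treated ratio by its time-matched vehicle ratio, and plot each fraction and segment type separately, with mice as replicates.

Early pellets may contain too little RNA to measure, because the villi are still attached. At later times, the response should be described as finished only when it has subsided in both fractions.

The centrifuge settings are provisional, and the responding compartment must be established for each stimulus. A pilot should confirm villi in the pellet by microscopy, with a longer spin if fragments stay suspended. It should also compare pellet RNA yield and integrity between groups, as treatment may affect shedding or survival.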